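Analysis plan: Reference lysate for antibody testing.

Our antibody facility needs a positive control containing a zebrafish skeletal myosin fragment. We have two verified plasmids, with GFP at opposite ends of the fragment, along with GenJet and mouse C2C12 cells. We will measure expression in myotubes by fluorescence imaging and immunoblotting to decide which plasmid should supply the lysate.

The standard GenJet procedure treats cells in suspension, but C2C12 cells handled this way fuse poorly, so both plasmids could appear useless. We will therefore transfect undisturbed monolayers at about 95% confluence.

For each 35 mm dish, 2 µg DNA and 8 µL reagent will complex in 200 µL serum-free DMEM for 15 minutes at room temperature. Drained cells will receive a separate 200 µL serum-free DMEM to keep them covered, followed by the complexes. After 20 minutes at 37°C, we will add 2 mL warm growth medium. Differentiation will begin 3.5 hours later with a PBS rinse and a change to differentiation medium containing 2% horse serum and 1 µM insulin, renewed daily.

After confirming fusion in brightfield, we will photograph five random fields per dish at fixed settings. Plasmids will be ranked by fluorescent area multiplied by total intensity, with immunoblots as confirmation. Support for this procedure is limited to one tagged myosin fragment, so a time course will check whether day 7 suits our constructs.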